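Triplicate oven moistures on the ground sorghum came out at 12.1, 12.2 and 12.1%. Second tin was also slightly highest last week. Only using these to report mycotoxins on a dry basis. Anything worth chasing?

No, a spread of 0.1 percentage points is well within normal oven repeatability, and the same tin coming highest twice is easily chance. Use the mean of 12.1% and divide your mycotoxin results by 0.879 to put them on a dry basis.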